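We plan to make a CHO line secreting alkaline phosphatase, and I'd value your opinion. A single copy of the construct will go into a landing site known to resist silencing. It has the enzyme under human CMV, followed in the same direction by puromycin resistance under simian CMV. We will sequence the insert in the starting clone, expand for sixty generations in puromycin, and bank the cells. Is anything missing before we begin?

Most people would warn you about silencing, which your choice of site already addresses. I am more interested in the fact that your product gene is bracketed by kindred sequences, while the gene you select for lies outside them. Similar sequences in the same orientation can recombine as DNA is propagated, removing the segment they enclose. If its loss speeds growth, the descendants gain ground.

In your line, that would leave a hybrid promoter driving resistance. Those cells would survive puromycin without the expense of secreting enzyme, and you could bank a partly unproductive population believing that selection had kept it intact.

In adenoviral vectors, human and simian CMV can recombine despite only about 61% identity, nearly clearing the enclosed gene in three passages. Short islands of conserved sequence are probably responsible. A CHO chromosome replicates very differently and may be far more stable, so for your cells this is only a suspicion.

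Still, a diverged homologue cannot be assumed safe, and changing it now is cheap. Pair human CMV with an unrelated promoter such as EF1α, and give the cassettes different polyadenylation signals. Whichever design you use, run digital PCR for the enzyme and resistance genes in the starting clone and again at generation sixty. Their ratio should hold steady. If it falls, amplify across the predicted hybrid promoter to confirm the deletion, and rebuild before banking.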